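Dear student,

To find compounds that make insulin-producing cells divide, people purify the cells from rats and dose them in culture. If the cells first wait about a week without serum, they can stop responding to glucocorticoids while remaining perfectly alive. Nobody knows why, but an active compound then looks useless.

Stem cell workers have a related difficulty. Given one recipe for becoming blood vessel progenitors, cells previously kept in a medium called mTeSR1 can convert less completely than cells kept in another, E8. That too is unexplained. In each case, a period regarded as mere upkeep helps decide the result before the experiment officially begins.

Now to your plan.

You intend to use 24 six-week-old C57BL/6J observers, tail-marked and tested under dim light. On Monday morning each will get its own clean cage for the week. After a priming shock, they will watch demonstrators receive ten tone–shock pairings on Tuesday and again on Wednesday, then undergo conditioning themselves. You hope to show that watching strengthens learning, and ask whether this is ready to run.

Monday is your period of upkeep. The cage is your culture medium, and fear acquisition is the response that may fade in a subject that looks healthy. You might expect a lonely mouse to watch more eagerly, and cells cannot tell us otherwise. The mouse evidence, though slim, points the other way, so you risk underestimating what observation contributes.

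Please change the housing first. C57BL/6J observers isolated from 24 hours before observation acquire fear less well afterwards, for reasons still unknown. Establish groups of about four, apart from the demonstrators, two to four weeks ahead. On Monday, move each group intact into its clean cage. Reunite them after Tuesday's session too, since we don't know which stretch of isolation does the harm. On Wednesday, hold each mouse alone for only about 15 minutes before conditioning.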